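A microscopist would naturally take fluorescent dextran for a passive filler, against which to measure protein enrichment. In early worm embryos, however, dextran itself gathers around the division spindle, for unknown reasons. Dividing by its signal can erase a real accumulation. Whenever a reference moves in the same direction as the subject, their shared movement disappears from view.

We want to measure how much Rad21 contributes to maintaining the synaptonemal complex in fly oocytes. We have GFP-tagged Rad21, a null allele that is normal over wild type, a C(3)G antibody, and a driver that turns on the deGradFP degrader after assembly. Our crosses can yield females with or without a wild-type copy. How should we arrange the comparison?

The inviting baseline, induced tagged/+ females, undergoes some of the very destruction being tested, and so may drift towards the experimental result.

- **The subject:** protein accumulation corresponds to early disassembly.
- **The trusted reference:** dextran corresponds to induced tagged/+ females.
- **The loss:** division erases enrichment, while comparison with these females can conceal roughly half the advance.

Only the logic is shared. One wild-type copy suffices to build the complex, but removing subunits already built in can still weaken it, possibly because attachments depend on several cohesins together. Other laboratories report mixed results, so test this directly.

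Make tagged Rad21 the sole source in the main group. Keep the degrader transgene heterozygous in the parent, and take siblings that lack it, with matching Rad21 genotypes, as negative controls. Score induced tagged/+ females as a partial-loss group against their own degrader-free siblings, using about 30 ovarioles each.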